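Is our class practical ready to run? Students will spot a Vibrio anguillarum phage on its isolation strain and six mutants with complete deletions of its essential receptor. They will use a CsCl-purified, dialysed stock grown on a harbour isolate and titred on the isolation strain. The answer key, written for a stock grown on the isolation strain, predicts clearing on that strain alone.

The usual concern is that soluble inhibitors in a lysate will give false zones, but your gradient deals with those.

What caught my eye was a prediction made for material from one source being applied to material from another. Living things can bring the effects of their upbringing into a test. With these phages, changing the propagation host can move the spot-test range severalfold, despite identical genomes, purification and matching restriction-modification genes. The probable reason is DNA methylation, which protects the phage from restriction once it is inside a cell.

For that to matter, though, the phage has to get in. All six of your expected negatives lack the receptor it needs, so protecting its DNA cannot turn them positive. Your one expected positive is the strain on which you measure the titre, so any stock with a titre already infects it.

Keep the answer key, and run the practical as written.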